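Detergent comparisons are meant to find the best way of stripping pig intestine into a scaffold for new cells. But the sheet has smooth and wrinkled regions, and blood vessel cells survive better on the smooth, for unknown reasons. Give each detergent its own lengthwise strip and the ranking can reverse.

In general, when groups are represented by different kinds of material, the material's effect is credited to the group.

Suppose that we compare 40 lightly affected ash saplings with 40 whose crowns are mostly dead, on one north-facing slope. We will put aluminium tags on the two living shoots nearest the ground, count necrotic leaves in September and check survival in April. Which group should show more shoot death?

The tagging rule can pick different material in each group, so the comparison may measure that difference too.

| Scaffold | Ash survey |
|---|---|
| Detergent | Crown class |
| Lengthwise cut | Choosing the lowest shoots |
| Wrinkled region | Ordinary branch shoots |
| Smooth region | Vigorous collar sprouts |

Among ordinary shoots, expect more death on the damaged trees. Under this plan, however, those trees will often supply sprouts, so the gap may shrink or reverse. Unlike the gut regions, shoot types cannot be shared out at random, so they must be matched when tagging.

**What to learn:** Very vigorous ash shoots can show much less necrosis and spring mortality despite their susceptible hosts, making the sickest trees look healthy. This comes from limited field observation and has no known explanation.

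**What to do:** Tag the terminal shoots of two reachable branches per sapling. Record origin and leaf count. Analyse shoots with more than 20 leaves separately, or exclude and report them if they are rare.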